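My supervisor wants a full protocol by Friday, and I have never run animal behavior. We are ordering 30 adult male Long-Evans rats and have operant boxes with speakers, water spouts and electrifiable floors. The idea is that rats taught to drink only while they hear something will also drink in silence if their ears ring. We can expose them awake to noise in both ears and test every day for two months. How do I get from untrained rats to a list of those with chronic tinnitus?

Above all, carry a mild, capped shock through the whole follow-up, and reserve some rats as trained shams with the same schedule and timetable. You may worry about punishing the signal away, but it lasts seven weeks in many exposed rats while shams stay suppressed. With shock-free sessions spaced a week or more apart, shams themselves cross the baseline cutoff. Few animals support that finding, and the cause could be lost practice or lost shock.

Start by water-restricting the rats. Each session should randomly interleave 50 silent trials with 200 sound trials spread over five bands, at 8 seconds apiece. Deliver water for every third lick, during sound only.

Give each rat the weakest 1-second shock that gets it off the spout, usually 0.25–0.75 mA, never in the first 2 seconds of silence. By final training, shock no more than half of silent licks and stop at ten per session. Those settings then stay fixed.

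Assign silent licks to the band that preceded them. Remove lick-free stretches beginning with a sound trial, or a resting rat will look obedient. Over four baseline sessions, every band must average one lick per silent trial or fewer, which becomes your cutoff.

Give two 2-hour exposures at 8–16 kHz, first at 105 dB SPL and a week later at 110. Almost all exposed rats will look positive initially, and about half will stay so.

Verify that licking during sound is unchanged and that hearing thresholds have recovered in positives and negatives alike. Check that negatives can still respond by giving 350 mg/kg salicylate intraperitoneally, with a saline control. At three hours, only salicylate takes them over the cutoff, although weaker tinnitus hidden by relearning remains possible.

Label your list "tinnitus-like," since the percept is unconfirmed, and draw it from weeks five to seven. Include rats consistently over the cutoff in any band if shams stay within it. If shams don't, require scores beyond their range for the same weeks.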